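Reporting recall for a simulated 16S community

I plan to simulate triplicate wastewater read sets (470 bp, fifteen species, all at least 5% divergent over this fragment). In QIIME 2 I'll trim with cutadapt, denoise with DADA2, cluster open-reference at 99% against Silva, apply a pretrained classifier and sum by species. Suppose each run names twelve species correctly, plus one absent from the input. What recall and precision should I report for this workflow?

The step worth checking is the 99% clustering after DADA2, since it could merge species or shift their names. Identity thresholds were devised to absorb sequencing noise in natural communities, and they preserve species only when those species differ by more than the clustering radius over the sequenced fragment. Many real wastewater organisms fail that condition, but yours meet it comfortably. Over 470 bp, 1% is about five differences, whereas your closest pair has about 24 or more. Two sequences matching the same centroid could differ by only about ten, so clustering cannot join them. It could merge variants within a species, which you are summing anyway.

A shifted name is a little more plausible. Species-level classification relies on the fragment being distinctive among everything in the reference, and separation among your fifteen does not guarantee separation from their relatives in Silva. If a cluster is represented by a slightly different sequence, it could receive a neighbour's name or stop at genus. That would need a close relative within a few bases, where the classifier would probably struggle even without clustering. More importantly, you are scoring the whole workflow against known input, so any such mistake is a real error that belongs in the score. Classifying the unclustered variants would matter only if you wanted to know which step caused it.

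Each run therefore has twelve true positives, three false negatives and one false positive. Report species-level recall of 12/15, or 80%, and precision of 12/13, or 92.3%, which gives an F1 of about 0.86. If the extra name is a mislabelled input species, it still counts as both a miss and a false positive. Describe these as presence/absence scores for this simulated community, identical across the three runs, and give the Silva release and classifier settings.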